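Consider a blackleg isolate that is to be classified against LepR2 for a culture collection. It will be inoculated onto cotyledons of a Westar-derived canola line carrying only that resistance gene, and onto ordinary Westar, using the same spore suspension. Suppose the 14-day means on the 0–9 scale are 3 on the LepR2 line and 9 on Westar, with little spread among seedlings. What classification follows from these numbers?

The usual rule calls means above about 6 virulent and low means avirulent. Its flaw is that it ignores the host's background. To see when that matters, follow how a lesion forms.

First, vigorous inoculum produces a large lesion unless the plant restricts it. Second, a resistance gene triggers restriction when the isolate is avirulent. Third, the background affects how strong that restriction is, and Westar-derived lines weaken it for LepR2 by an amount that varies among isolates.

A high score on this line therefore has two possible sources: virulence, or avirulence met by a weak response. Separating them would take a retest alongside Topas-LepR2 and its susceptible parent.

But this score is 3. Weakening pushes scores upward, so it cannot make a virulent isolate look avirulent. Poor inoculum could give a small lesion, but the 9 on Westar excludes that and shows that the isolate readily attacks this background without the gene.

The ordinary reading holds, and no second background is needed. Catalogue the isolate as avirulent on LepR2.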